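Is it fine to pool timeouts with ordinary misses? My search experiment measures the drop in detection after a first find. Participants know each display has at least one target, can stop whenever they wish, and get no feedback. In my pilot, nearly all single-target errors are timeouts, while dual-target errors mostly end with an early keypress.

Those timeouts suggest that your participants won't quit empty-handed. You promised a target, so they persist until one turns up. This raises single-target accuracy while scarcely helping them find both, inflating your measure: P(easy alone) × P(hard alone) − P(both).

Count timeouts as misses, but rerun with instructions allowing "none, one or two," and accept blank responses. Check that single-target misses now take roughly as long as hit trials, since the amount of inflation is uncertain. Keep the promise only if the real task you model makes it, and confine your conclusions accordingly.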